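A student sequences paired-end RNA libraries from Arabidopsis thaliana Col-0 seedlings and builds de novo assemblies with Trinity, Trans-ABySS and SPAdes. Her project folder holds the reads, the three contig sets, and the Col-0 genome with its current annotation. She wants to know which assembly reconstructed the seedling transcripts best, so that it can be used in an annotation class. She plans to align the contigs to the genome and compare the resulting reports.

**Question 1. When does ranking transcriptome assemblies call for two read-based scores and further indirect checks?**

It does when there is no reference and the scores must stand in for the truth. RSEM-EVAL tends to reward completeness while tolerating duplicates and misassemblies, despite penalizing size. TransRate tends to reward correct, nonredundant contigs while tolerating fragments. Adopting just one can therefore fix the outcome. Experience differs among labs, so someone in that position should see whether the two rankings agree on their own candidates, and resolve any conflict with separate measures of full-length recovery and redundancy.

**Question 2. Does that difficulty affect this student's plan?**

It does not. She has a well-annotated genome for the very accession she sequenced. She can see directly whether a contig covers a whole transcript, repeats another contig, or joins sequence from unrelated loci. No read-based score is weighing those properties for her, so there is no hidden preference to offset. Her ordinary reference-based comparison is the right one.

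**Question 3. How should she carry it out?**

1. She applies the same minimum contig length, such as 200 bases, to all three assemblies.
2. She confirms that the genome and annotation use matching coordinates and chromosome names.
3. She runs rnaQUAST on all three with the same reference files and settings.
4. She compares the number of genes assembled to nearly full length by one contig, the misassembly counts and the duplication ratios. Many annotated genes are not expressed in seedlings, so she compares candidates with one another without expecting total recovery.
5. She chooses an assembly with many intact genes and few false joins, as an annotation class requires, and prefers lower duplication if candidates are close.
6. She reports those measurements along with the reference version.

She does not need to reconcile RSEM-EVAL with TransRate before going ahead.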